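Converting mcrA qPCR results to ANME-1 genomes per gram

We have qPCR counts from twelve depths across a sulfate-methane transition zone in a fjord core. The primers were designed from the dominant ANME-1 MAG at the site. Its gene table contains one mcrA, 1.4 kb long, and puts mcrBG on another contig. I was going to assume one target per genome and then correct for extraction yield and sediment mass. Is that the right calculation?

Genomes per gram equals targets in the whole extract divided by the product of fractional recovery, sediment mass and amplifiable copies per genome. That last number might be two, which would make your estimate twice too high.

A lone 1.4 kb mcrA in ANME-1 can be a truncated duplicate. The 1.7 kb operon copy may be missing from the table because its contig ends partway through it.

Search the unprocessed sequence beyond mcrG against full-length McrA in all six frames, using nucleotide alignment for a tiny remnant. Also check whether XerC/XerD-type integrases surround the listed gene. Align both sequences to a complete reference. If they cover the same positions but have different neighbors, two loci are likely. Only MAG evidence supports this pattern so far, so inspect reads across the junctions.

Next, recover the operon copy by PCR or long reads and check its primer sites. Divide by two only if both copies should amplify. If you cannot resolve this, report estimates for both one and two targets.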